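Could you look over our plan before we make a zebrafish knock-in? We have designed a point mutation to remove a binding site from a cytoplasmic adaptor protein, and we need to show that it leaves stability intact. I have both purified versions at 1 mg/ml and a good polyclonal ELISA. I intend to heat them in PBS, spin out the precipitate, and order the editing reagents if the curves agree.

Survival in a heating assay depends on the medium as well as the protein. Your adaptor will work in crowded cytoplasm, where self-association is favoured, and agreement in PBS could conceal a defect that you would later mistake for lost binding.

Split each stock in two. Dilute one portion fourfold with PBS and the other with 40% (w/v) Ficoll 70 in PBS, giving 30%. Locate the transitions between 37°C and 70°C, then heat all four preparations side by side for two hours, in triplicate, every 2°C around them. Chill, centrifuge at 10,000 × g for 20 minutes, and read supernatants against matched standards. Confirm that diluting to equal, low Ficoll before spinning gives the same answer.

Take each preparation's 4°C aliquot as 100% and fit T50. Report mutant minus wild type in both media, and the difference between them, with confidence intervals. Proceed if both media exclude a meaningful loss. If a deficit appears only in Ficoll, consider another substitution.

No typical shift has been established, and this tests only folded protein, so also check protein levels in the fish.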